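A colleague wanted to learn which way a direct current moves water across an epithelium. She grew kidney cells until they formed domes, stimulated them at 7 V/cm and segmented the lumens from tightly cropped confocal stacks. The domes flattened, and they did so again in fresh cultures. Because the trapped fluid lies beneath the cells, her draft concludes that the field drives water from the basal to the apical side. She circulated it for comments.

The conclusion is premature because the cropped images leave out the surrounding sheet. At this field strength it migrates collectively, and that movement can empty a dome that would otherwise swell. Failure at the rim is the suspected cause. Fresh cultures simply repeat the same error.

She should find the LY294002 concentration that brings flat monolayers to a standstill at 7 V/cm. About 25 µM of this PI3K inhibitor is a sensible first try, whereas twice that can send cells backward. She should take off any drug-absorbing silicone stencils, pretreat for an hour and keep perfusing the same dose. Treated and untreated cultures both need field and sham runs.

Above all, she must widen the images and measure motion around every dome, because arrest can be patchy. With volumes hidden, she should set a speed limit from the shams, then infer transport only from domes below it. Relative to baseline and treated shams, those should swell, indicating inward flow. The drug may itself alter transport, so her revision should claim only a direction.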